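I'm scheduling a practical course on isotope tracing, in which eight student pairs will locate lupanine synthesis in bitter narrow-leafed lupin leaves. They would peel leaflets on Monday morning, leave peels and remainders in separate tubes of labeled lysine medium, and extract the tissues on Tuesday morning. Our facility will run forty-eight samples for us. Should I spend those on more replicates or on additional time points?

Before dividing up the runs, look at the day that the dissected material spends waiting. A sample that changes once it is removed from its organ carries a systematic error, which every replicate will repeat.

These peels lose practically all their alkaloids within six hours in medium, by a process that hasn't been identified. Eight pairs could agree beautifully that the epidermis is inactive, when it is a major producer.

Move the peeling to the moment of harvest, and feed whole detached leaves 5 mM labeled lysine through their petioles. You then need time points, because new lupanine spreads through the leaf. Three leaves each at 0, 6, 10, 18 and 24 hours, split into peel and remainder, use thirty runs. That leaves eighteen for unlabeled controls and blanks. Stagger the starts so that harvests fall in class hours, and have liquid nitrogen ready for each fraction as it is separated.

Ask the students to plot labeled lupanine, percent labeling and labeled lysine from the same runs, so they can judge whether an early lead merely reflects delivery. Reserve a further session for quantitative PCR of lysine decarboxylase in fresh fractions, as independent evidence of the source.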